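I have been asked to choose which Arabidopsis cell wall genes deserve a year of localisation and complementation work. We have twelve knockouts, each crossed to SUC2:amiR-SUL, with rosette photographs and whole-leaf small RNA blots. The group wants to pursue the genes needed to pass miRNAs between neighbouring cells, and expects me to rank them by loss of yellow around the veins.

My ranking will only be useful if halos track local movement, and they do so only partly. RNA made in companion cells enters the phloem, mostly through primary plasmodesmata, and unloads in young leaves. A knockout with defective secondary plasmodesmata could keep its halos and land near the bottom of my list.

So I need crosses to a single-locus ATML1:amiR-SUL line first. The epidermis has little chlorophyll, which means bleaching requires the RNA to cross secondary plasmodesmata into mesophyll. I will divide chlorotic area by rosette area and look for partial blade regreening relative to the parent. The best candidates will keep SUL mRNA at parental levels in isolated epidermis while it rises in whole leaves.

I must not drop genes over faint blots, either. For those knockouts I will divide mesophyll amiRNA by epidermal amiRNA, since a ratio below the parent's suggests impaired movement despite the smaller supply. AGO1 loading must be unchanged.

Support for this reporter's advantage comes from few mutants, so I will show both reporters' scores beside my recommendation.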